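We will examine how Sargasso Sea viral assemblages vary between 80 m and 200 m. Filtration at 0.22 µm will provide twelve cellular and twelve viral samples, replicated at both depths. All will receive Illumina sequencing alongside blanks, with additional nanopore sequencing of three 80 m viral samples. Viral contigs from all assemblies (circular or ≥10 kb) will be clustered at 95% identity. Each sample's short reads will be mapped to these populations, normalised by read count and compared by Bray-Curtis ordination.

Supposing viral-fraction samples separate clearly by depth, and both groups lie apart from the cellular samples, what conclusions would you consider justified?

The reference set is uneven, because long reads may recover populations at 80 m whose counterparts at 200 m fail to assemble. However, every sample is measured using short reads against the same catalogue, so identical communities would give matching profiles however that catalogue was built. Both depths and fractions also contribute assemblies. The extra sequences can magnify a real difference, but are unlikely to create clear separation unless they carry most of the contrast. Remapping without them would show their contribution.

Normalisation leaves another difference uncancelled. Cellular libraries contain mostly host DNA, so dividing by total reads gives them lower viral abundances throughout. Bray-Curtis responds to this: otherwise identical profiles differing fivefold in total have a dissimilarity of 0.67. This could contribute substantially to the gap between fractions, and probably less to that between viral samples. Scaling each profile to its mapped viral total removes the effect.

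With profiles expressed on that basis, the justified conclusion is that the recoverable free DNA virus assemblages differ between 80 m and 200 m at the place and times sampled, and that the cellular fraction holds a different mix of viral sequences. Neither fraction can substitute for the other. Cellular sequences may come from infections, prophages, attached particles or large virions, so they do not by themselves demonstrate active replication. The ordination also does not establish absolute abundances or the cause of the depth difference, although changing host communities are a plausible explanation.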